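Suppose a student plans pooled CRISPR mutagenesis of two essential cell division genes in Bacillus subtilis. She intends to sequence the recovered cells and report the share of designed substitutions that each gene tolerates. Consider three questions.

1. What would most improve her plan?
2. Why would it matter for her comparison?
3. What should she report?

1. She should grow both libraries about 15 generations further, sequencing at recovery and at 5, 10 and 15 generations.

2. In E. coli fabZ, lpxC and murA libraries, some recovered edits disappear with growth, putting early estimates above late ones by differing amounts. For Bacillus, she needs to check whether and when losses level off.

3. Late calls are not established as more accurate and may exclude viable slow growers. She should report detected over designed edits at one shared endpoint, 15 generations if losses have flattened, with each decline since recovery.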